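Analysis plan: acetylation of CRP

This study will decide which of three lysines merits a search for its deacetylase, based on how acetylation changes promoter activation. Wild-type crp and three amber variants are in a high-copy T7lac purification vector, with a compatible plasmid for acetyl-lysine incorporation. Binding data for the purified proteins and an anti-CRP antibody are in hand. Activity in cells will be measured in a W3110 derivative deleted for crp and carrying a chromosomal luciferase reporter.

A comparison at one IPTG dose could nominate the wrong lysine, because inefficient amber suppression lowers protein abundance and can mimic inhibition by acetylation. Assuming that these plasmids cannot be tuned without T7 polymerase would also discard the quickest remedy. High-copy T7lac constructs can give IPTG-dependent, above-native expression in such hosts, although this is not established across proteins or strains.

We will therefore test the existing constructs directly in the reporter strain at 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. Samples taken at OD600 0.6 will be immunoblotted and normalized to total protein. Each construct will be assigned the dose that gives a common CRP level. Wild type may need only micromolar IPTG, while an amber variant may need the top dose.

Sites will be ranked by luminescence relative to abundance-matched wild type, with empty vector run at every dose used. Undetectable variants will be recorded as untestable, and unmatched ones compared only with constructs of similar abundance. We will subclone if wild-type protein is absent or unresponsive.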